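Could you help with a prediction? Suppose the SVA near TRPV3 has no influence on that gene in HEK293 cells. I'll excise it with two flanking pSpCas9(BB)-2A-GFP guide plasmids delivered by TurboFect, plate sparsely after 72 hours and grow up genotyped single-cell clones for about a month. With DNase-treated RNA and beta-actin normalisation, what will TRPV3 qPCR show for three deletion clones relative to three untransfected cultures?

Let's draw the two histories side by side. Our deletion cells have been through TurboFect, Cas9 cutting and a single-cell bottleneck, while our controls have been through none of these. If the SVA does nothing, any real difference has to come from that handling.

First we might worry that transfection and DNA breaks alter TRPV3. They can provoke stress responses, but these generally fade within days, and we harvest after roughly twenty or more divisions. By then the plasmids and Cas9 have been largely diluted away. To shift our result, the exposure would have to leave a heritable change in the same direction in independent clones. Occasional plasmid integration or off-target editing is possible, but a shared effect on TRPV3 is unlikely.

The bottleneck deserves more weight. HEK293 cultures vary in karyotype and epigenetic state, so each clone preserves one cell's quirks, whereas each untransfected culture averages over many cells. For a weakly expressed gene like TRPV3, an individual clone could plausibly sit roughly twofold above or below the parent, or about one qPCR cycle. That could pull a three-clone mean off centre by chance, but we have no reason to predict a particular direction.

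So we expect no consistent deletion-associated change. Beta-actin-normalised TRPV3 should be in the same range as in the untransfected cultures, with fold changes scattered around 1 and more spread among the clones than among the controls. We shouldn't read one outlying clone or a modest mean shift as regulation by the SVA. If we keep a few clones from the same plates that genotype as unedited, they will show us how much variation cloning alone produces.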